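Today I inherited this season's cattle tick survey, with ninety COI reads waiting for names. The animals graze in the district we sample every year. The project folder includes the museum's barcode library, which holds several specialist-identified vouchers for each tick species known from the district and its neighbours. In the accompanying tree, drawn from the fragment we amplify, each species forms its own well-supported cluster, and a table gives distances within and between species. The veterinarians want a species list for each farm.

My first thought is to search the library and take the closest match. Is there any reason not to?

That habit goes wrong when a reference carries another species' name, especially if the real species has no correctly named sequence to compete with it. The match can then be perfect and the answer false, even when the record is an entire mitogenome. Had I been given a pile of public accessions, I would need to check species coverage and see where each record's amplicon fell among independently identified specimens.

The museum's library already settles both matters. Its names rest on examined vouchers, the local alternatives are all present for COI, and the records group by species over exactly our fragment. Rebuilding that tree would tell me nothing new. I will go ahead with the closest match.

First, I will trim the primers and unreliable ends, look over the negative controls, and translate the reads with the invertebrate mitochondrial code to catch unexpected stops or frameshifts. Poor reads go back for sequencing.

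Second, I will search each remaining read against the library, requiring an alignment over almost its full length.

Third, I will calculate the distance to the best hit as differing sites divided by compared sites. If it lies within the museum's range for that species, with the next species clearly farther away, I will accept the name.

Fourth, any read outside those ranges gets a provisional entry, and its tick goes to the museum for examination. That is our normal handling of a poor match and need not hold up the others.

Last, I will join the names to the collection sheet, count each species by farm, and record the library version in the report. The veterinarians can have their lists as soon as that table is finished.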